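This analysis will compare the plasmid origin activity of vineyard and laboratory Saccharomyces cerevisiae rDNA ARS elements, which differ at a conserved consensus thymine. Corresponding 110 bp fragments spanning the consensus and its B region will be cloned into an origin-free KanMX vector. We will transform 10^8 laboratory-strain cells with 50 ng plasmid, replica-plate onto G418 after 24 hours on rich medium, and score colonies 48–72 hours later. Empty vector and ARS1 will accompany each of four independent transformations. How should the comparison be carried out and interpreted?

Your vector can persist as a plasmid only if the insert supports replication, so G418-resistant growth is a reasonable readout of origin function.

One concern is that 110 bp could omit another spacer site that one strain uses instead. To reverse the comparison, that site would have to be substantially active and compensate preferentially for one allele. Yeast origins are compact, however, and your corresponding fragments contain both the consensus and the B region, with the difference at a conserved ORC-binding position. A direct effect is much more likely than a cloning artefact. An outside site could matter in the chromosome, but would not invalidate a plasmid comparison of these elements.

The other concern is that colony number is a coarse measure. During 24 hours without selection, even non-replicating plasmids can express enough KanMX to give some initial growth on G418, while a weak but functional origin may give many slow colonies. The rDNA origin is fairly inefficient, so this could blur a modest difference. Your empty vector defines that background, and colony size and restreaking should resolve it.

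Go ahead with equal amounts of comparable plasmid preparations, with inserts in the same orientation, and score all plates at the same times. Within each transformation, subtract the empty-vector count, express colonies per microgram relative to ARS1, and compare the two alleles as pairs across the four experiments. Record colony size and restreak representative colonies on G418. I expect the allele that has lost the consensus thymine to give fewer or smaller colonies, indicating weaker plasmid origin activity. If it matches empty vector while the other allele works, report no detectable activity in this assay. If counts are similar, measure plasmid loss without selection before calling them equivalent. The result ranks these fragments in the laboratory host, but does not measure firing frequency in the native rDNA array.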